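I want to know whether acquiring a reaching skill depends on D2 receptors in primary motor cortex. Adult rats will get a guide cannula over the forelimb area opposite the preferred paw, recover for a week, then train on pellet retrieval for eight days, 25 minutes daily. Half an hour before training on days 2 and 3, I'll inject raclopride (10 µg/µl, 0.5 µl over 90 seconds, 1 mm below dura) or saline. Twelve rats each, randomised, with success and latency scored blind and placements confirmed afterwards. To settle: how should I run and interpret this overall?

Run it as planned. Slower gains in success with raclopride, alongside normal latency, would indicate that D2-type receptors in motor cortex contribute to acquisition. I'll compare learning curves with a treatment by day model, using day 1 as baseline and the rat as the unit, and exclude misplaced cannulae while still blind.

Could the drug be acting in striatum or prefrontal cortex instead? A slow 0.5 µl injection should act mainly within roughly a millimetre of the tip. Both regions are roughly 2 mm away, with the striatum beneath white matter, so they should see only a small fraction of the local concentration. Spread is unlikely to explain an effect, and histology will identify any tip that went too deep.

Days 4 to 8 matter most for interpretation, because raclopride clears within hours. An immediate return to control success on day 4 would suggest impaired performance while drugged. A lag that persists into drug-free sessions means learning was impaired, even if the rats eventually catch up.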